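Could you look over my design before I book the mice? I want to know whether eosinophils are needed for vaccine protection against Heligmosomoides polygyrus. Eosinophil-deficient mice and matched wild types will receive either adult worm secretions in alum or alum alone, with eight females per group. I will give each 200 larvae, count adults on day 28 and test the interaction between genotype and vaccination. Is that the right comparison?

Each count comes from a mouse that has lived through larval invasion of the gut wall, so an interaction test needs all four groups to reach necropsy. That can fail when monocyte recruitment is impaired: adjuvant-only C57BL/6 CCR2 knockouts are lost with intestinal bleeding 7–9 days after this dose. Your mice lack eosinophils, and the four-group design works with that deficiency. Randomise treatment within genotype, keep your normal welfare checks and count blind on day 28. Book all four groups and test the interaction as planned.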